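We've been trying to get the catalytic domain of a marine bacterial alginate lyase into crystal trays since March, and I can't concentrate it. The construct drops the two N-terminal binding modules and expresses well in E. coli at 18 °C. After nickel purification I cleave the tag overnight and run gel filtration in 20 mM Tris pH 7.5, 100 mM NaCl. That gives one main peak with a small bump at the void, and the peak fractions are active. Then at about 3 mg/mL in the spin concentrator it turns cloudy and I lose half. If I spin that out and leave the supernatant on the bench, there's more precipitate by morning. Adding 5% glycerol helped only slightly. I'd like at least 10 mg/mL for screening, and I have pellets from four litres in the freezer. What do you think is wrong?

My best bet is too little salt. Marine enzymes often need more than 100 mM NaCl to stay soluble. I'd consider these causes, in order:

1. Low ionic strength lets the protein self-associate. Try 300 to 500 mM NaCl from lysis onwards.
2. The pH is near the truncated protein's pI. Recalculate it without the tag and move at least one unit away.
3. A structural calcium has been lost, as some alginate lyases need one. Try 2 mM calcium chloride, avoiding phosphate.
4. The truncation exposed a hydrophobic surface or clipped a helix. Check a full-length AlphaFold model, then extend the boundary or restore the adjacent module.

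For a quick test, add NaCl to 500 mM to a freshly clouded aliquot. Clearing points to salt, though staying cloudy doesn't exclude it.

Then purify one litre's pellet in 500 mM NaCl and exchange small portions into 100, 300 and 500 mM at two pH values, with and without calcium. Concentrate in short spins, mixing between them to prevent buildup at the membrane. Leave overnight, spin, and compare soluble protein and activity. Use the winner for the remaining pellets.

If nothing helps, try 50 mM each of arginine and glutamate before recloning. Set a tray at 2 mg/mL too, since poorly soluble proteins can crystallise there.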